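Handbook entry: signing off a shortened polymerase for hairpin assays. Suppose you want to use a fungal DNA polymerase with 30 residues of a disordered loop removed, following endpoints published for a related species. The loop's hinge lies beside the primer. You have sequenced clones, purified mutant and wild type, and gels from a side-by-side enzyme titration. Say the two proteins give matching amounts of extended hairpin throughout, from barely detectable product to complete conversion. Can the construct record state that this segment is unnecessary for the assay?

Yes, the ordinary reading applies. Copied endpoints cause trouble when a mutant loses activity and the cut has removed both a loop and a substrate contact. In loop 2 of a fish Pol θ polymerase domain, for example, the loss of one hinge arginine produces a severe defect that is easily blamed on the whole loop. Sorting out such a defect takes an interior deletion and a one-residue add-back. Your mutant matches wild type, so there is no defect to assign. Everything it lacks is dispensable in this assay.

1. Match the protein tube to its sequenced clone and record the first and last residues removed. The conclusion belongs to that exact segment, and a later user might otherwise extend the cut into a residue that matters.

2. Confirm that both stocks were quantified by the same method, allowing for the mutant's changed mass or extinction coefficient. The comparison assumes equal molar amounts of enzyme.

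3. Plot the fraction of hairpin extended against enzyme concentration, dividing product signal by the total of product and unextended hairpin in each lane. Include the lanes with partial conversion, because those can reveal differences that complete conversion hides.

4. Record the substrate, nucleotides, magnesium concentration, time and temperature. Survival of activity on a hairpin does not establish that the segment is unnecessary for other jobs, such as lesion bypass.

5. Describe the activity as roughly wild type. A fixed-time measurement can miss modest changes in rate or processivity, so avoid claiming identical kinetics.

6. File the gels and plot with the construct record. Further deletion variants would cost purifications without changing this answer, since there is no lost activity for them to restore.

Enter the segment as dispensable for hairpin extension under the recorded conditions, and release the construct for that use.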